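Living samples remember their recent treatment, and standardising a test does not make them forget.

In yeast, azide slows the movement of particles inside cells. The same dose slows them much less if the cells first receive a sugar-free wash, although why the wash protects them is unknown.

In winter cereals, the fluorescence of frozen and thawed leaves predicts survival better when leaves are gathered after weeks of frost than when newly hardened. Their photosynthetic membranes may need that experience. In both cases, the lead-up shapes the result.

**Exercise**

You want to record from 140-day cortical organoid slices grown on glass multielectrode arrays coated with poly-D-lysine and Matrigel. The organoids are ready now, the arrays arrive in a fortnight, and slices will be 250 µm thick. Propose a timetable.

**Solution**

The fortnight is the lead-up, corresponding to the wash or the weather, and attachment is the test. Waiting helps with cereals, but the direction must be learned for each system. Organoid slices floated for days can fail to adhere to coated glass, possibly because their cut faces heal. Suspect the same on arrays, where poor contact could pass for silent neurons.

Keep the organoids uncut until the arrays are ready. Section, allow 1–3 hours of recovery, and plate that day. Put up with core necrosis, since the centre usually drops out, and set the surviving ring over the electrodes. Check attachment after two days. If delays will be needed, first compare fresh and held slices on spare arrays.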